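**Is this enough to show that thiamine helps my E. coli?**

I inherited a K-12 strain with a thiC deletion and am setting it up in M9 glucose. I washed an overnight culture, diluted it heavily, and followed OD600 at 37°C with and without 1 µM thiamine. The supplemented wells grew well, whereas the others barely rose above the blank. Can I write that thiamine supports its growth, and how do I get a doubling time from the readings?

**Best answer:** Yes, your comparison at 37°C is suitable.

Extra temperatures matter when a strain can synthesise the vitamin being tested. It may then gain nothing from a supplement at its optimum but grow faster with it under cooler or warmer conditions. Published experience on that is mixed, so anyone with such a strain should test it directly.

Your thiC deletion removes that concern. The cells cannot make the pyrimidine part of thiamine, so in plain M9 glucose they depend on the supplement even at their best temperature. That fits what you saw.

For the calculation, subtract the medium blank, take the natural log of OD, and plot it against hours. Fit a line through the exponential stretch of each supplemented well, then use doubling time = ln2/slope. Repeat from separate colonies to estimate the variation.

Describe the other wells as showing no sustained growth, since a small early rise can come from carried-over thiamine. Give the genotype, medium and temperature alongside your result, and keep thiamine in your recipe.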